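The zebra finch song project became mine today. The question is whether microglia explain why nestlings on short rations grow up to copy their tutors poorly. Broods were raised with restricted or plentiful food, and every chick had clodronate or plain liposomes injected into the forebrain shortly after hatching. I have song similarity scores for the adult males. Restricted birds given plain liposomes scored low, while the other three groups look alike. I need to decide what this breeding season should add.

What I lack is a hungry bird whose brain was left alone. Microglia eat plain liposomes, and every chick also went through anesthesia and injection. Poor copying could require hunger together with one of those challenges. Removing microglia might prevent that just as neatly, so more birds in the same groups won't settle anything.

I'll raise uninjected, saline, plain-liposome and clodronate birds on each ration. Within each treatment, I'll subtract the well-fed mean from the restricted mean, then estimate how those gaps differ, with confidence intervals and brood in the model.

If all three controls show about the same gap and clodronate narrows it, I can argue that microglia contribute to hunger's own effect. If only plain liposomes show it, the particles are suspect. If both injected controls show it and uninjected birds don't, I'll look to the surgery.

The grounds for this worry are limited and come from newborn rats. I'll check our chicks by comparing the percentage of unbranched microglia 24 hours after saline or plain liposomes.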